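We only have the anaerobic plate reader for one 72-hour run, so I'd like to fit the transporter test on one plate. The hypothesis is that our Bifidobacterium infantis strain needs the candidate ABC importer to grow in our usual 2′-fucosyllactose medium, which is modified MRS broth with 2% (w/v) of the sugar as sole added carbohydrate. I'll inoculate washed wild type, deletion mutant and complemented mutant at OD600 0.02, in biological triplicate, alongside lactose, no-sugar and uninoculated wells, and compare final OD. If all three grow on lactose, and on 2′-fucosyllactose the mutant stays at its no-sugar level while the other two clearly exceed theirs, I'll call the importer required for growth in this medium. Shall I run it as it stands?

I have three strains on three sugar conditions in triplicate, which makes 27 wells, or 36 with uninoculated triplicates of each medium. That fits within the inner 60 wells of a 96-well plate, so space doesn't force me onto the edges, where evaporation over 72 hours is worst.

Modified MRS is rich, and its yeast extract and peptones may support some growth without added sugar. I'm comparing each strain with its own no-sugar level, though, so that background is accounted for. Washing limits carryover, and any stored carbohydrate would feed the no-sugar wells too.

What if the 2′-fucosyllactose contains some lactose? At 2% sugar, a small impurity could give measurable growth. But the mutant must grow on lactose for me to make the call, so it would use that impurity as well and rise above its baseline. That could blur a real requirement, but it wouldn't produce my specified pattern. The same goes for a second importer or cleavage outside the cell. The strains are in separate wells, so the wild type can't feed the mutant.

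Could the mutant fail for an unrelated reason? Growth on lactose excludes a general inability to grow or ferment in this broth. A secondary mutation or a polar effect on neighbouring fucosidase genes could be specific to this sugar, but if that were the cause, restoring the importer wouldn't rescue growth, and I require rescue. A bad batch of medium or poor anaerobiosis would show up in the positive controls.

Final OD loses information about lag and rate, and clumping or saturation can distort it. I only need to distinguish clear growth from background, however, and 2% sugar should give a wide gap. The mutant might adapt after 72 hours, but that wouldn't undo a requirement over a three-day culture in which both comparison strains grew.

That leaves the wording. Growth alone wouldn't show directly what the protein transports, or that it is needed at other sugar concentrations. I'm claiming only that this strain needs it to grow in this medium, which is exactly what deletion and rescue test. I'll run the plate as it stands.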